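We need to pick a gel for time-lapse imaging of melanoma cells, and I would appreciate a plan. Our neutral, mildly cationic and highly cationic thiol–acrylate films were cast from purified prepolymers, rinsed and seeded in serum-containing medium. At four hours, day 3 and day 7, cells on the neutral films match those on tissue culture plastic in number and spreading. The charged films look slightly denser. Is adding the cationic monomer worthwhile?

Most people would begin by comparing each charged film directly with neutral, and you should do just that. Days of extra purification matter when rinsed neutral gels are poorly colonized, since charge may then be masking inhibitory leftovers. Your neutral films already perform like plastic throughout, so there is no such deficit to explain.

Decide what density gain would help your imaging. Calculate the charged-to-neutral ratio within each biological replicate, and estimate its confidence interval on the log scale. Add the monomer if the gain convincingly meets your threshold, and otherwise keep the simpler recipe.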